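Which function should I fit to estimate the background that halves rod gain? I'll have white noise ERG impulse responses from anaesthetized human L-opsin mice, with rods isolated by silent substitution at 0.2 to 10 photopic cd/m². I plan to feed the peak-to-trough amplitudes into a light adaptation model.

Fitting every amplitude could distort your estimate, because above roughly 2.5 cd/m² these responses become inverted and cone-like. My own bet is a sign-reversing interaction between rods and cones.

Not every lab sees this, so check before choosing a function. Record rod and cone responses twice at both extremes on matched backgrounds, and overlay the signed traces on identically processed steady-background noise. If an inversion repeats above noise, try sorting all levels by polarity before measuring amplitudes. Report inverted levels separately, with no mechanism attached, and fit only the repeatable, rod-shaped ones.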